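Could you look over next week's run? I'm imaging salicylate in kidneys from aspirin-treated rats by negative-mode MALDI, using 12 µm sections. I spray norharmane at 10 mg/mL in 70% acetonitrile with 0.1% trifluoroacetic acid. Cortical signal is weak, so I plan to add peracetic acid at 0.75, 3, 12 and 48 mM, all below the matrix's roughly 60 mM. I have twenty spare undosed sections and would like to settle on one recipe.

Your jump from 3 to 12 mM passes over the likely optimum, near 5 mM. Expect roughly twice the signal there, but less than plain matrix by 10 mM. Staying below the matrix's molarity offers no protection, because the coating turns coarse and patchy long before that.

Use fifteen sections for triplicates at 0, 2, 3.5, 5 and 7 mM. Dry identical droplets of 1 mM salicylate on the cortex, then spray 20 passes at 70 °C, 0.1 mL/min and 1000 mm/min, with tracks 2 mm apart. Express each mean droplet intensity at m/z 137.02 relative to plain matrix, and compare background at m/z 154.97 and 248.96.

Look at the crystals on the kidney itself by polarized light, since they grow differently on glass. Keep the level that combines small, uniform crystals with a gain beyond replicate variation. The peak's position rests on limited evidence and overshooting is costly, so settle ties downward.

Finally, check dosed kidney for delocalization and the 137.02 to 93.03 fragmentation, and confirm that undosed kidney is blank.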